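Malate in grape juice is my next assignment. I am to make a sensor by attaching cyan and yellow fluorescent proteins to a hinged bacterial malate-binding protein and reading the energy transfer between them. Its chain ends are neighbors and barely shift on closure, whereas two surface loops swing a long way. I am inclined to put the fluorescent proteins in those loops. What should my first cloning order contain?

I need end fusions too, because transfer depends on orientation as well as distance. In the ADP-binding protein ParM, fusions to adjacent ends give a modest working sensor and more bacterial screening candidates than two loops that close substantially. That ranking might not carry over to my protein, but if it does, ordering only insertions would cost me candidates. I will build both with matching fluorophores, screen equal numbers of desalted lysates with and without malate at fixed pH, and confirm hits after purification. Whichever design responds better goes forward.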